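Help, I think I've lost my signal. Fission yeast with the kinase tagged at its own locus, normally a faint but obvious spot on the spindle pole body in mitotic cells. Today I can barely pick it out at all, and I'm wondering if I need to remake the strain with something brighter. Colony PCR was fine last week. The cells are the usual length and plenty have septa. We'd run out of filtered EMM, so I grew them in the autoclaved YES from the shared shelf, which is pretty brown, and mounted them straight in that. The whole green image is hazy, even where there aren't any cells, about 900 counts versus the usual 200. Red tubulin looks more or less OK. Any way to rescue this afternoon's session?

Yes, you can very likely rescue it, and don't remake the strain. Brown autoclaved YES is strongly autofluorescent in green, and 900 counts where there are no cells points straight at the medium. That extra background noise is burying your faint spot.

Spin 1 ml of culture at about 1,000 g for a minute, wash twice in something clear, and resuspend in 20 to 50 µl. Borrow some EMM or make a little, with the usual supplements, and filter it. Failing that, PBS with 2% glucose will do for snapshots within about ten minutes, though not for time-lapse or mitotic timing. Keep YES out of any agarose pad too.

At your usual settings, the background should drop to near 200. Find cells with short spindles in red, then look at their poles in green. Resist turning up the laser, which raises the haze too and bleaches the spot.

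If the cells themselves still glow, give them an hour or two in EMM, which also helps them recover from the medium shift before a time-lapse. If the haze remains on a slide of plain water, check the room lights, filter set and immersion oil. For tomorrow, start tonight's culture in filtered EMM.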